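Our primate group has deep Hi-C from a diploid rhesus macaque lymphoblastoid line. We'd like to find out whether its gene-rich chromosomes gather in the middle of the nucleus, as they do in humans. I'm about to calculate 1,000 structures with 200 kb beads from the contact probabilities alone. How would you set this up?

Include interchromosomal contacts down to a probability of about 0.002, setting this limit separately from the intrachromosomal one. Work from common contacts to rare ones, reassigning contacts and optimizing to convergence at every stage. Don't stop at 0.01 or 0.008, however good the fit looks. Contacts present in only a handful of your structures are so plentiful that together they place the chromosomes, and losing them distorts the radial order. The exact limit is backed only by idealized simulations, so confirm a few chromosome positions by independent imaging.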